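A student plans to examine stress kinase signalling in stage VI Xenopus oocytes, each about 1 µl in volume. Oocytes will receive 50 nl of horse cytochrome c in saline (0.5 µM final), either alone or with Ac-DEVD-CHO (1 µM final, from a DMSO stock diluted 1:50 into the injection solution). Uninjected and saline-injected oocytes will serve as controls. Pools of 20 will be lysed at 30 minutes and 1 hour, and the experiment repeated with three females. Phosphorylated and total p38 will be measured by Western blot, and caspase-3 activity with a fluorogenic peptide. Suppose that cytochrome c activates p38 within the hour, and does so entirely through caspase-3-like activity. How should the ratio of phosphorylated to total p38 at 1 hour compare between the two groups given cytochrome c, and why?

The ratio should be high with cytochrome c alone and much lower with Ac-DEVD-CHO, close to that of saline-injected oocytes.

Cytosolic cytochrome c promotes assembly of the Apaf-1 apoptosome, which activates caspase-9 and then caspase-3. Ac-DEVD-CHO inhibits caspase-3-like enzymes at nanomolar concentrations, so 1 µM, present from the moment of injection, should block most of their activity. Because p38 activation depends entirely on that activity, its phosphorylation should stay near baseline. Total p38 should change little within an hour, and the fluorogenic assay should show strong peptide cleavage only with cytochrome c alone.

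Only the inhibitor group receives DMSO, so could the solvent alter p38 phosphorylation itself? The 1:50 dilution gives 2% in the needle, and injecting 50 nl into about 1 µl dilutes this roughly twentyfold, to 0.1%. That is an ordinary vehicle concentration, very unlikely either to activate p38 appreciably or to suppress the response. The lower ratio would therefore reflect inhibition of caspase activity upstream of p38.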